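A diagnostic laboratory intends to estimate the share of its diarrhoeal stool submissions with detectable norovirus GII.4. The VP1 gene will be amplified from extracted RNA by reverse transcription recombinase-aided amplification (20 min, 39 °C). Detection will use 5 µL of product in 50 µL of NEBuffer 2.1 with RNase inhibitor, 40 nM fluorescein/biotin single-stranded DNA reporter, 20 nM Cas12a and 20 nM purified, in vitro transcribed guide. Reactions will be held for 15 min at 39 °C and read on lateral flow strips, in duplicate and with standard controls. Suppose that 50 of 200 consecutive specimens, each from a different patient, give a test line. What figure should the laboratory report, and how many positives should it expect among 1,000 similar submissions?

Amplified VP1 DNA that matches the guide activates Cas12a, which cuts the reporter. Cleavage separates fluorescein from biotin, allowing the gold conjugate to pass the streptavidin line and form a test line. These strips can also give a line without cleavage if the amount of reporter is badly matched to them. However, 40 nM in 50 µL is 2 pmol, a workable amount, and such a fault would appear in the negative controls too. With valid controls and agreeing duplicates, the lines can be counted as detections.

The specimens are consecutive and come from different patients, so they reasonably represent the laboratory's submissions. The proportion is 50/200, with a standard error of about 3 percentage points. Projecting to a new batch adds that batch's own sampling variation.

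The laboratory should report detectable GII.4 in 25% of submissions, with a 95% confidence interval of about 20–31%. Among 1,000 similar submissions it should expect about 250 positives, with a rough prediction range of 185–315.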